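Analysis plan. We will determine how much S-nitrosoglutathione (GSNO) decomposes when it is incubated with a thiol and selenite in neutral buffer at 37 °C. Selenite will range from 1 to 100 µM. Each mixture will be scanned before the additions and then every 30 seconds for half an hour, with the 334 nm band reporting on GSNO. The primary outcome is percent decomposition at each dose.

We will plot A = A334 − A500, report (A_start − A_min)/A_start with the time of the minimum, and check the spectra for loss of the 334 nm band. Final readings are unsuitable because, from about 10 µM selenite upward, GSNO can vanish (in roughly five minutes with cysteine) before secondary products lift absorbance to a stable plateau. Subtracting A500 does not cancel this signal, so a finished reaction can appear half finished. Wherever a trace rebounds, we will label the estimate a lower bound, since the two phases may overlap.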